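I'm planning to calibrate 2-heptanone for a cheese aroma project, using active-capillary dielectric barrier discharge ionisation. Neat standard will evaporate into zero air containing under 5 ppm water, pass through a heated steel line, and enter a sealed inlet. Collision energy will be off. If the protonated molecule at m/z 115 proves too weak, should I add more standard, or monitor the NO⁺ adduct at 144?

Both options assume that the reactive step leaves your molecule whole. When a reagent can do more than its assigned task, a weak signal may mean that the target has become something else. Hydrochloric acid used to unmask a phenol can also strip or replace bromine on a very electron-rich ring, probably by reversing bromination. Chemists respond by changing the acid.

Your reagent is made from the carrier gas, and it will convert most of the ketone signal into fragments, notably 45 and 55. More standard would mostly feed those, leaving you to blame poor delivery.

Don't count on 144 either. Nearly waterless air still ionises chiefly by donating protons, from an m/z 29 ion that is probably N₂H⁺. The energy released produces collision-like spectra with the collision cell idle.

Change that donor by bubbling roughly three quarters of your air through pure water. After eight minutes or more, look for 115 and its hydrate at 133, then keep that humidity for every standard and sample.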